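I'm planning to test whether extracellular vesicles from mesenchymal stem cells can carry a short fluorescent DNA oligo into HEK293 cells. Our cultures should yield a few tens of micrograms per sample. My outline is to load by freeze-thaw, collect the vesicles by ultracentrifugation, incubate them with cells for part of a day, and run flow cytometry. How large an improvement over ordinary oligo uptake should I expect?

Drop the spin after loading, add the whole mixture to the cells, and expect only a small gain over free oligo, mainly at a vesicle dose of about 50 µg.

With small HepG2 vesicle preps, one ultracentrifugation after loading removes nearly all oligo signal on capture beads. That may not carry over to stem cell vesicles, but an unchecked spin would leave you unable to tell poor delivery from loss during cleanup.

Run the experiment this way:

1. Combine 15 or 50 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM or Opti-MEM. Prioritize 50 µg if material is short.
2. Freeze in liquid nitrogen, hold at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. Do three cycles in all.
3. Transfer everything to 100,000 cells in a final 250 µL.
4. Give control wells free oligo at the matching final concentration, 4 µM.
5. Wash and fix after 4 or 8 hours, then compare fluorescence by flow cytometry.

The control matters because cells can become fluorescent from free oligo alone. Only the difference can be credited to the vesicle preparation.

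If you later want purified material, split a loaded batch into two 15 µg portions and spin one. Capture each on 4 µL of 4 µm aldehyde/sulfate latex beads, with an oligo-only control, and read oligo and CD63 intensities. Dilute both equally until CD63 follows vesicle amount, since saturated beads can conceal a loss. A fall in both signals means lost or poorly captured vesicles, so try a bigger prep and recheck. A fall in oligo alone means leakage or loose binding, which more material may not fix. If both hold, test the purified vesicles on cells. Until then, use the unpurified mixture and its matched control.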